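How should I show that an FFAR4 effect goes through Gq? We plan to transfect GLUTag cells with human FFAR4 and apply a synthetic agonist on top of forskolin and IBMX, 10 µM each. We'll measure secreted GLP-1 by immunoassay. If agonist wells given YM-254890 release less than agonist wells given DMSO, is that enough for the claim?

The detail that stands out is forskolin/IBMX sharing a well with YM-254890. Raising cAMP directly looks independent of Gq, yet YM suppresses the resulting secretion in GLUTag cells with no receptor added. The suppression is strong at 3 µM and remains at 100 nM, so you would get your drop whatever FFAR4 does.

1. Replace the background with 300 nM phorbol 12-myristate 13-acetate (PMA). This matters most. It lifts secretion about fourfold, and YM doesn't detectably reduce that.

2. Titrate YM against your agonist's calcium response. Choose the lowest dose giving maximal inhibition, and verify that calcium responses to 15 mM KCl survive. For secretion, 100 nM YM, a 15-minute pretreatment and two hours of stimulation in 1 mM glucose are workable.

3. In both empty-vector and FFAR4 cells, measure basal, PMA-only and PMA-plus-agonist release, each with DMSO and with YM.

4. Check that YM spares PMA alone and that the receptor's effect is detectable in DMSO. PMA can make receptor effects harder to see. It also activates protein kinase C downstream of Gq, so it might bypass your pathway, and it isn't established that it can reveal a Gq-dependent effect.

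5. If the effect is hidden, try 50 mM KCl first. Limited evidence says it mostly escapes suppression, but you must find out whether FFAR4's effect shows against it.

6. Calculate 100 × (stimulus plus agonist) / (stimulus only), separately for DMSO and YM, and look at the raw concentrations too. This calculation also works with forskolin/IBMX, but a conclusion resting solely on that lowered baseline is provisional.

If a clear effect is unchanged by YM, say that it doesn't need Gq, noting that PMA might conceal an additional contribution. If both checks pass and the effect shrinks, go ahead and report support for Gq involvement.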